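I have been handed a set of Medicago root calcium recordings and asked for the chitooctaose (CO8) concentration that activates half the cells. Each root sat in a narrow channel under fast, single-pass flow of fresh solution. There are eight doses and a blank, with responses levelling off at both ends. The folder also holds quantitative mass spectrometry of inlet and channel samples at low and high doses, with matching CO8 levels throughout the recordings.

Can I trust the stated doses? In a small standing bath, root chitinases can remove about half the CO8 within 10 minutes, and I would want acetazolamide present before and during exposure. Here, however, the solution is constantly replaced, and the channel holds as much CO8 as the inlet. Loss is negligible, so I have no reason to add an inhibitor. I will subtract the blank, fit the usual Hill curve to responding fraction against supplied concentration, and report the EC50 with its confidence interval.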